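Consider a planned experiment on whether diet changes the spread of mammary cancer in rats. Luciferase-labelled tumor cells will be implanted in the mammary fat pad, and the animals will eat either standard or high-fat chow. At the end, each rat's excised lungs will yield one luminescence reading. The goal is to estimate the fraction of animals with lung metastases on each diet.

Counting glowing lungs assumes that every affected lung is detectable. Without false positives, glowing fraction = true incidence × detection probability, so poor detection mimics low incidence.

For intramuscular A673 Ewing sarcoma, imaging misses microscopic lung metastases in BALB/c nude mice but detects larger ones in excised athymic nude lungs. Similar misses in rats could obscure a dietary effect.

Because laboratories' results conflict, estimate detection yourself. Using cells confirmed to glow, image lungs from about ten control rats and examine stained sections from all. If sections reveal tumor in dark lungs, calculate incidence from sections.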